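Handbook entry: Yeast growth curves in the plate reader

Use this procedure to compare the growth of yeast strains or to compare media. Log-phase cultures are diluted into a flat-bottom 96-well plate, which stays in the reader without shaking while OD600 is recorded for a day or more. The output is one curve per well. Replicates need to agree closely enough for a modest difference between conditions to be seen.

Each reading comes from light crossing part of the well floor, where yeast settle and divide in place. Sparse cells form separate microcolonies, so the signal depends on where those lie. Replicates can therefore disagree even though a thousand founders imply only 3% counting error.

1. Start near a final OD600 of 0.01, measured in a standard spectrophotometer, so that growth forms a continuous lawn. This matters most. Distrust 0.001 or below until tested.
2. Fill wells to 200 µL, because cells mound in smaller volumes.
3. Read every 15–30 minutes with shaking off, since simple agitation can clump cells.
4. Pilot several densities in at least four wells each, because these settings have limited evidence behind them and the error's size is poorly known. Keep the lowest density that gives overlapping curves and a uniform lawn.
5. Inspect the floors after about a day, before blaming evaporation or dispensing. Separate colonies need more cells, mounds need more volume or fewer reads, and hollow centers need gentler, more thorough mixing.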